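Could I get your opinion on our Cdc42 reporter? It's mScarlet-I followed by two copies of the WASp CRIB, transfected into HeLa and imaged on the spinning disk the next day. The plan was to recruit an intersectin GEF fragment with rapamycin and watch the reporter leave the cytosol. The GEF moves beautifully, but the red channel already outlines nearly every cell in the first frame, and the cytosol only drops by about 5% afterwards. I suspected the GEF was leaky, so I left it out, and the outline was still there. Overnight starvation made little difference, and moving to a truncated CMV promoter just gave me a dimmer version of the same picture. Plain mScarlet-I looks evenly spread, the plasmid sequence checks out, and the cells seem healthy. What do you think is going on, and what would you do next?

My best bet is the tandem design. Two WASp CRIBs back to back can put a reporter on the plasma membrane before stimulation, even with a weak promoter, probably leaving less room for a response. Don't read that outline as Cdc42 activity.

The mechanism is uncertain. WASp has a basic stretch just upstream of the CRIB that binds acidic lipids, including PIP2, and two copies could make a decent membrane anchor. That would explain why starvation and lower expression changed little. Alternatively, the tandem binds basal Cdc42-GTP so tightly that little remains free to move.

I'd run these side by side, keeping the weak promoter because excess reporter hides relocation:

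- Switch to dimericTomato-WASp(CRIB) (Addgene 191450), or try CRIB-mScarlet-I-CRIB. Both partly prevent the outline and relocate better than a single copy, your comparison. Check each at rest against plain mScarlet-I.
- Coexpress Cdc42 Q61L with each candidate. A useful reporter should clearly leave the cytosol. If it does, but rapamycin still does little, check that your GEF contains the intact DH-PH region and produces protrusions.

To find the mechanism, mutate both conserved histidines (H246D and H249D in human WASp) in each copy. A surviving outline indicates Cdc42-independent binding, so trim or neutralise the basic stretch, if present. Some of those lysines also help bind Cdc42, so retest the response.

For the next recruitment, record a minute of baseline and include a recruitable construct lacking the GEF, since bleaching or shape change alone can give a 5% drop. Expect roughly 30% with the dimer.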